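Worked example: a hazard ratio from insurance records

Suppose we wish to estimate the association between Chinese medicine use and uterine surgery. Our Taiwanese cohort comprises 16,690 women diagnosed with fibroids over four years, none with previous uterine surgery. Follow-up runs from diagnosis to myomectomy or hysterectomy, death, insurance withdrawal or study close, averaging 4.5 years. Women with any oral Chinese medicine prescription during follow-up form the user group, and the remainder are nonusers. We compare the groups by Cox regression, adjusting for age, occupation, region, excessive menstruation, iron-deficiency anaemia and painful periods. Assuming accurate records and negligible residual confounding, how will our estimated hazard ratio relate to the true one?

Follow-up starts at diagnosis, but membership of the user group depends on a prescription that may come years later. To become a user, a woman must remain free of surgery until that prescription. The intervening period is called immortal time, because the group's definition guarantees that no operation occurs in it.

Consider two otherwise identical women who would each begin Chinese medicine two years after diagnosis. One has a hysterectomy at six months, which ends her follow-up and makes her a nonuser. The other reaches her prescription and is counted as a user from diagnosis, crediting that group with two surgery-free years during which she took nothing.

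At each operation, Cox regression compares the woman having surgery with those still at risk. Our coding places future users in the exposed group too early, lowering its apparent hazard, and removes them from the unexposed group, raising that group's hazard. Both errors push the ratio down.

The distortion would be small if nearly all users began immediately after diagnosis. Here, any prescription over an average of 4.5 years qualifies, and fibroid surgery often occurs within months of diagnosis, so it is likely to be substantial. As a rough illustration, suppose the medicine does nothing, both groups are assigned equal person-time, and 30% of the users' time precedes their first prescription. With a constant surgery rate, the apparent ratio is 0.7/1.3, or about 0.54.

Accurate records, covariate adjustment and a large cohort cannot repair this misallocation. We should treat use as time-varying, counting each woman as unexposed until her first prescription, or classify use at a fixed landmark and follow only those still at risk from then.

**As designed, the estimated hazard ratio will be lower than the true one, and could suggest strong protection even if Chinese medicine has no effect.**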